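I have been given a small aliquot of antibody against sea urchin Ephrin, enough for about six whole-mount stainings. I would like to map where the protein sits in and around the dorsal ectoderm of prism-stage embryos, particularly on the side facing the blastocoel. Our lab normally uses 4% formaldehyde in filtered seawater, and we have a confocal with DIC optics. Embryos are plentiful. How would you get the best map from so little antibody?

The most important change is to fix for 20 minutes in formaldehyde made up in PEM, a PIPES, EGTA and magnesium buffer that stabilizes the cytoskeleton. The surface you care about bears cytonemes, actin-containing extensions 0.1–0.2 µm thick and as long as 15 µm, and they hold the bulk of the Ephrin signal. Your usual fixative loses them, as do methanol and formaldehyde in ordinary buffers. You would get attractive dorsal staining and wrongly conclude that the protein stays on cell bodies.

Begin without any antibody. Mix fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8, and prepare a second portion that also contains 0.2% Triton X-100. Concentrate living prisms and remove all the seawater you can, since it brings about 10 mM calcium that ties up EGTA. Flood them with at least 20 volumes of fixative and leave them to sink for 20 minutes at room temperature. Wash gently in PBS and stain with phalloidin, alongside a batch fixed your usual way.

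Pick the condition that leaves long basal threads and an intact blastocoel. A well-shaped embryo under DIC is no guarantee that the threads remain. This pilot matters because the evidence for PEM is qualitative, from a single ligand and species, and these concentrations, volumes and temperature are only customary values.

Next, fix a new batch in the chosen mixture, wash, block, and stain for Ephrin and actin. Section optically through the ectoderm seen edge-on, use DIC to mark its base, and include 15 µm or more of the cavity beneath.

Accept Ephrin-positive threads only if they also contain actin. The ventral ectoderm provides a negative control at no cost in antibody, because it makes cytonemes without Ephrin. Finally, image live embryos expressing Lifeact-GFP to satisfy yourself that fixation did not create the projections.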